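In budding yeast lacking the phosphatase Sit4, deleting the vacuolar protease gene PEP4 strongly raises levels of the depleted trafficking adaptor Aly2, overexpressed as a green fluorescent protein (GFP) fusion, but the recovered protein is cytoplasmic. No GFP builds up in the vacuole, yeast's lysosome, with or without Pep4. Reading rescue as proof of vacuolar degradation would therefore assign a site without evidence that the protein goes there.

The paralog Aly1 recovers in only some cells, which blots miss. With Sit4 intact, deleting PEP4 raises either protein little or not at all.

In the double mutant, Aly2 decay slows but does not stop. The rescue is probably indirect, possibly because altered nutrient signaling reduces destabilizing phosphorylation. Undetected vacuolar degradation isn't excluded. Greater synthesis may contribute for Aly1, whose mRNA rises while its bulk protein decay does not slow.

Whether this happens at native expression, with other soluble nutrient-regulated proteins, or during prolonged lysosome inhibition in animal cells isn't established, so check localization there too.

The cheapest check is to image your fusion in wild-type cells and the mutant that depletes it, each with and without PEP4. Staining vacuoles with 15 μM CMAC dye is a workable recipe. Inspect individual cells, because this reveals rescued subpopulations that blots average away.

1. If GFP builds up in the vacuole, with or without Pep4, confirm breakdown there. GFP resists vacuolar proteases, so first try blotting for free GFP near 27 kDa, with a tagged, endocytosed transporter as a positive control. If vacuolar breakdown explains the loss, the fraction free GFP / (free GFP + full-length fusion) should rise in the mutant and fall without Pep4.

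2. If the rescued signal is cytoplasmic, measure mRNA and protein decay before claiming stabilization. You can follow decay after blocking translation with 0.1 mg/mL cycloheximide. Compare gel mobility too, since both adaptors gain a faster-migrating band in the double mutant. To test a shift, treat 15 μL of lysate with 40 units of calf intestinal phosphatase for 1 hour at 37 °C, beside a mock treatment. A shift that disappears only with the enzyme reflects phosphorylation.

3. If there is neither vacuolar signal nor rescue, test other routes, such as the proteasome.

PEP4 deletion and a blot still suffice to show that Pep4 affects bulk abundance. Claim vacuolar degradation when a protein, such as membrane cargo, visibly enters the vacuole and releases GFP only with Pep4. With cytoplasmic rescue or abundance data alone, write that deleting PEP4 raises the protein's abundance, and leave the degradation site unresolved.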